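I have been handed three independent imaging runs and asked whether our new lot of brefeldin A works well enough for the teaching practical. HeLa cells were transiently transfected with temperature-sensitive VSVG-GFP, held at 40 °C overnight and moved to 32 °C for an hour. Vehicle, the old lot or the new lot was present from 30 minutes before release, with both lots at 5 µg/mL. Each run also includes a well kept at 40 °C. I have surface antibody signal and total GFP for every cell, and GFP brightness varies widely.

Cells with different amounts of cargo place different demands on ER export. That matters when a treatment removes only part of the export capacity, as SEC23A knockdown does. Modest expressers largely cope, probably by using SEC23B, so a pooled value hides a defect that shows mainly in bright cells. For that experiment I would report each expression class separately.

These wells, however, received brefeldin A at 5 µg/mL. An active lot at that dose essentially stops VSVG from reaching the surface in dim and bright cells alike. I only need to know whether the new lot produces that block, so one pooled value per condition and run will do.

1. I will keep all healthy, GFP-positive cells and confirm that neither channel saturated the detector. Cells without surface staining stay in, since that is how a blocked cell should look.
2. I will subtract background from both channels and divide each cell's surface signal by its total GFP.
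3. Within each run, I will take the median of that ratio for each condition.
4. For each lot, I will calculate R = treated median / vehicle median and express inhibition as 100 × (1 − R).
5. I will show all three runs, treating the run as the unit of replication, and compare both lots with the well kept at 40 °C, which shows the signal expected without release.

If the vehicle cells transport well and both lots hold the ratio near the unreleased baseline in every run, I will approve the new lot. If only the old lot does, I will check how the new stock was dissolved and stored before repeating the assay. If neither does, I will look for a fault in the dosing or staining first.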